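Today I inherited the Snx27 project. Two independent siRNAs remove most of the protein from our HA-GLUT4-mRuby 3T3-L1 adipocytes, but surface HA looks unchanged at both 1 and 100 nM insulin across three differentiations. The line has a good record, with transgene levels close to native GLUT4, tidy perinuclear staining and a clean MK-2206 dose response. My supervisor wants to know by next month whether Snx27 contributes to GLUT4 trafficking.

What have we actually established? Only that HA-GLUT4-mRuby didn't respond. Blocking Akt acutely says little about whether this construct notices a missing trafficking protein. Before blaming leftover Snx27, I need to deplete it in parental cells and measure their own GLUT4.

I'll label with LM048 on live, cold cells without glucose, fix afterwards, and include GLUT4 siRNA to check specificity. Total GLUT4 gets measured as well.

The same experiment can test our line. Both lines will receive siRNAs against roughly ten regulators, among them Rab10, Stx6, Stx16, Vps45 and Trarg1, with depletion checked and surface transferrin receptor co-stained. At each insulin dose, I'll express signals relative to non-targeting wells, then regress reporter-line values on parental values for each cargo.

A GLUT4 slope close to one, with only replicate-level scatter, would clear the construct. A flat one would implicate it, provided transferrin receptor agrees between lines. If neither agrees, I'll troubleshoot transfection and noise. The answer I give about Snx27 will come from the parental cells.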